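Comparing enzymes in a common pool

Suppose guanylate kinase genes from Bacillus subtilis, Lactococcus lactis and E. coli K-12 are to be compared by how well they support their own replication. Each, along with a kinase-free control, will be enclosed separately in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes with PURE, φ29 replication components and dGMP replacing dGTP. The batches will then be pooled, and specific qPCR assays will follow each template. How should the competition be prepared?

Build the liposomes with 30 mol% cholesterol, using DOPC, DOPE, DOPG and cardiolipin at 35, 25, 8.5 and 1.5 mol% for the remainder. Swell them from fresh lipid-coated beads, as more than two days of storage at −20 °C can undermine the reaction. Pool after freeze-thawing, maintain DNase outside, and calculate each template's fold increase.

The original membrane blurs the contest because even DNA with no kinase gene replicates substantially beside producers. Neither separate loading nor nucleotide charge prevents this. An inactive homolog could thus appear functional on its neighbors' output.

Is cholesterol sure to solve the problem? It can be relied on for a partial improvement: in equal mixtures of producers and nonproducers, the producers' amplification advantage is about doubled, while some inactive DNA still amplifies. That figure describes a two-member mixture and should not be used as a correction factor among several working enzymes.

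Incubate the kinase-free liposomes alone as well as in the pool to reveal the remaining cross-feeding, and judge each homolog against the pooled control.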